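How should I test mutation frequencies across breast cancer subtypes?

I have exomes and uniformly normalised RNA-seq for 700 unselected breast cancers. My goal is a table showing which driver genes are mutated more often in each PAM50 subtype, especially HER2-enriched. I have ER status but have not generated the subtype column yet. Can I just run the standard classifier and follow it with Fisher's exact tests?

The standard recipe centres genes on medians from a random subset that is 60% ER positive, which makes your subtype column depend on the seed. Near ties between centroids are common enough that roughly 5% of assignments differ between draws, even with hundreds of reference tumours. In a smaller category such as HER2-enriched, a few reassigned mutation carriers could tip a borderline test.

Run that recipe once, with at least 50–100 reference tumours, to get temporary classes for all 700. Next, make a gene-by-class table of mean log2 expression using everyone. **The unweighted mean of each row is that gene's new reference.** Drop the Normal-like column first if it has few members, and do not weight by class size, since that lets the commonest class dominate. Subtract the new reference from your original log2 matrix and pick each tumour's best Spearman match again.

Across ten or so complete reruns, pairwise agreement should approach 99%. Now do your Fisher tests with multiple-testing correction, and check whether any hit depends on tumours that still flip or have nearly equal top correlations.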